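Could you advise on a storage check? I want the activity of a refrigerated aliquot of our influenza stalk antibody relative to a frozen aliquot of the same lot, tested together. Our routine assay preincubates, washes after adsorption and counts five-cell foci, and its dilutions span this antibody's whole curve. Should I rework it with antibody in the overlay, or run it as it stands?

Your assay removes an inhibitor while the scored process is still running, which hides any late action. With a stalk antibody, that can raise the EC50 about tenfold, probably because infections are left free to spread. It misleads when you quote absolute potency or compare different antibodies or schedules.

You, however, want a ratio between two samples of one antibody under one schedule. Washout may well shift both curves, but the shared factor cancels. If half the refrigerated material has become inactive, you will need twice as much of it either way.

Run the assay as it stands, with the usual plain overlay. Titrate both aliquots in triplicate against the same virus preparation, and divide the frozen aliquot's EC50 by the refrigerated one's to get the fraction of activity retained.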